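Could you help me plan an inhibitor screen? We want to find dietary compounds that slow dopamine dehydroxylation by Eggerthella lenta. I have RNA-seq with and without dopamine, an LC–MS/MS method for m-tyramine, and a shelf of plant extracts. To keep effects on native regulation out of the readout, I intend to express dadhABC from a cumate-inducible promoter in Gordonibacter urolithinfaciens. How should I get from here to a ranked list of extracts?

Your m-tyramine signal will appear only when cells make the enzyme, mature it, and supply it with electrons. Your RNA-seq shows the neighboring genes that Eggerthella turns on alongside it. With dadhABC alone, Gordonibacter will have no activity to inhibit, so the insert is your most important decision.

1. Mark every dopamine-induced gene around dadhA, ignoring the annotations. Clone the complete region, dadhA–I, together with dadR and dadS under native control.

2. Verify that all five required accessory genes are intact. They encode the helicase-domain protein DadhD, the hypothetical protein DadhE, the chaperone DadhF, and the membrane ferredoxins DadhG and DadhH. Neither the host's machinery nor the catechin cluster's set replaces them.

3. Incubate this strain anaerobically with dopamine and confirm product by LC–MS/MS, using empty vector as the blank. This strain is your benchmark.

4. Build the cumate version with the accessory genes retained, check that they are transcribed, and compare its activity with the benchmark. Cumate works for related enzymes and may remove the need for dadR, but do not assume it replaces dadhD.

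5. If either strain is inactive, check for enzyme protein. No protein suggests a problem with regulation or dadhD. Protein without product suggests a problem with maturation or electron delivery.

6. Shorten the plasmid only if necessary, and only after it works. The predicted anchor dadhC, dadhI, and dadS are each dispensable, but test every deletion and every combination.

7. Screen the validated strain, calculating inhibition as one minus the ratio of blank-corrected product with extract to that with solvent alone. Check growth and extract interference with the MS signal, then rank the extracts.

A hit could act on a helper as well as on the catalytic subunit. The helpers' mechanisms remain predictions, so describe hits as inhibitors of whole-cell conversion until you have identified their targets.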